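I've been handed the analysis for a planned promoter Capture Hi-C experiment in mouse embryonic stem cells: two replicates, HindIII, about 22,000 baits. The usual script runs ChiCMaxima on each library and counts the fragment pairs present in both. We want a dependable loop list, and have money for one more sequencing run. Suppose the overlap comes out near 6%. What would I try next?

That percentage would mix two questions, whether a feature recurs and whether it gets the same address twice. Undersampled peaks often pass the first test and fail the second, because a handful of counts can tip the maximum onto a neighbour.

My addresses are restriction fragments, and each library catches few of the ligation products around any bait. So I could condemn sound libraries, and spend our last run, over loops that both contain.

Under 10% is ordinary for exact ChiCMaxima matches. Switching to GOTHiC might give nearly 50% without giving better loops. Experience differs among labs, though, so I need to see whether displacement explains our own mismatches.

I'll first find each call's nearest same-bait neighbour in the other replicate, and set a tolerance from those distances, trying 20 kb initially. Agreement might rise to 35-40%, though that is one lab's guide and no pass mark. I'll also overlay quantile-normalized, smoothed profiles, where displaced calls should sit on shared peaks. If they do, I'll keep calls supported within the tolerance in both replicates, record both rates and their denominators, and label the list as too coarse to single out enhancers.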